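**Handout: hidden substitutes**

A leaf-bleaching assay is meant to report how well a silencing RNA moves between plant cells. The RNA is made in veins and whitens the surrounding tissue. Mutants with real movement defects still bleach, probably because sap and a less affected class of channels also deliver it.

In yeast, counting the buds that inherit protein aggregates is meant to test whether mitochondrial division holds aggregates back. Mutants unable to divide their mitochondria retain them well, because unopposed fusion builds nets that collect them. Each score registers success without registering how it came about.

**Exercise**

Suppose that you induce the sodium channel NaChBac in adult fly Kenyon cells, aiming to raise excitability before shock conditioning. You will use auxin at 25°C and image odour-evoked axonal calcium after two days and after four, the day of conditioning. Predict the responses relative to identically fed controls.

**Solution**

Axonal brightness is another final score. If a second process can generate it, damage to the first will be underestimated. Calcium corresponds to bleaching or retention, and spikes to movement or division. The counterpart of sap and nets is probably slow depolarisation with local compensation.

The timing has to be learned as a fact: responses are reduced at two days and normal at four. You might wrongly conclude that firing had recovered.

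Spiking is nearly abolished at both times, even once axonal calcium returns. On conditioning day, record from about ten cell bodies per group in vivo. Inject one-second steps from −40 to +100 pA, and compare counts of fast spikes, excluding long plateaus. If you cannot patch, image all the cell bodies without thresholding.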